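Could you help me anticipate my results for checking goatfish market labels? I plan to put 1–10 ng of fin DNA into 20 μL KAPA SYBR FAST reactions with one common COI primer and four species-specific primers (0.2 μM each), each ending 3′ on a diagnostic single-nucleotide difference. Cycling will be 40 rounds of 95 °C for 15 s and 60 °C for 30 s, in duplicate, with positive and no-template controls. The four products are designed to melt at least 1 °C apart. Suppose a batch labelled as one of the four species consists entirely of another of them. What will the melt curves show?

Let's draw one tube from the mislabelled batch. We have the common primer, one specific primer that matches the fish perfectly, and three that mismatch at their 3′ ends. The matched pair starts amplifying immediately, and because COI is mitochondrial, 1–10 ng of fin DNA gives us plenty of copies.

Could the primer for the labelled species fire anyway? A single terminal mismatch slows extension without abolishing it, and any resulting product matches that primer perfectly in later rounds. If we ran that primer pair alone for 40 cycles, we could well get a convincing false peak.

Here, though, it has to race the matched primer. A terminal mismatch typically costs roughly five to ten cycles or more, leaving the wrong product some thirtyfold to a thousandfold behind. Both products also draw on the same common primer and polymerase, so when the correct one plateaus, the wrong one largely stalls too. To confuse the call, the mismatch would have to cost only two or three cycles. An unusually permissive mismatch might give us a shoulder, but it would hardly displace the main peak, and single-species positive controls run with the full primer mix would reveal it.

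We should also ask whether 1 °C is enough separation. Differences in salt or product yield usually move a peak by a few tenths of a degree, whereas we would need about half a degree to make the closest pair ambiguous. Comparing similarly prepared samples and controls on the same plate should keep us within that margin.

So we expect one dominant melt peak in both duplicates, aligned with the positive control for the species actually present and at least about 1 °C from that of the labelled species. The labelled species' peak should be absent or negligible, and the no-template controls should show no specific product. The curves will both expose the mislabelling and identify the substitute.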